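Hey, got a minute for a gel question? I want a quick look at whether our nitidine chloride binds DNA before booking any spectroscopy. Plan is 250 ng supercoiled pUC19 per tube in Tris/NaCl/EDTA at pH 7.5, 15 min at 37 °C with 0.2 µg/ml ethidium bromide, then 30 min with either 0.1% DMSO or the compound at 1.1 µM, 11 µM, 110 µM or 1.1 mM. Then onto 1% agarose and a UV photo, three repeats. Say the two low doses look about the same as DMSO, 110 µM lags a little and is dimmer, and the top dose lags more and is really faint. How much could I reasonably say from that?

The obvious reading is that nitidine binds DNA. It's a flat cation, so it could slow the plasmid by unwinding it and masking charge, and dim the band by competing off ethidium.

What could undo that is losing DNA from the band some other way. Nitidine isn't very soluble, so at 1.1 mM it may aggregate and drag plasmid down with it, and I wouldn't lean on that lane. Have a look for cloudiness or material in the well. That's less of a worry at 110 µM, and simply losing DNA wouldn't make the remaining band run slower. Nicking would give you a separate open-circular band rather than a gradual lag. The dimming could include quenching, but that wouldn't explain the shift either.

So if it repeats all three times, the binding reading holds. You can say nitidine interacts with plasmid DNA at around 100 µM and above, consistent with ethidium displacement. The gel won't give you an affinity or prove intercalation, but it's enough to book the spectroscopy.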